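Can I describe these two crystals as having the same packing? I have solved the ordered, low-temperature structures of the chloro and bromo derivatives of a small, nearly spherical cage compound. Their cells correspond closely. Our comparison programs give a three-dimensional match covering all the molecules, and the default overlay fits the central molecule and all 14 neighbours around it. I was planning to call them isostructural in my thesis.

Yes, go ahead. Such matches mislead when XPac builds its 3-D construct from alternate molecules, or when molecules are so long or flat that Mercury's 15-molecule cluster stays inside one double layer and misses different stacking. Your molecules are nearly spherical, so the default cluster already samples the packing in every direction, and nothing has been left unmatched. You have no reason to rerun it with 30. Report the pair as isostructural, giving the dissimilarity index, the 15 of 15 match, its root-mean-square deviation, and your atoms and tolerances.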